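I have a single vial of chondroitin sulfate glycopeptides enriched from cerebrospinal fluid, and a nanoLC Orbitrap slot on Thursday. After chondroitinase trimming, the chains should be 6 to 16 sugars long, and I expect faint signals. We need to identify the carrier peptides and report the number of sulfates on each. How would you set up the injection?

Most people would try polarity switching to protect the sulfates, but that takes scan time from your faint precursors. Stay in positive mode, near 1.8 kV. Sulfate loss is extensive during HCD fragmentation but appears limited in gentle spray.

Identify peptides by HCD. From each neutral monoisotopic precursor mass, subtract the peptide, other modifications, adducts, 993.2809 for the hexasaccharide and 379.1115 per additional disaccharide. Divide by 79.9568 to count sulfates.

Evidence is limited to one setup, so check whether lighter forms exactly coelute with heavier ones. If many do, soften the source and report minimums.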